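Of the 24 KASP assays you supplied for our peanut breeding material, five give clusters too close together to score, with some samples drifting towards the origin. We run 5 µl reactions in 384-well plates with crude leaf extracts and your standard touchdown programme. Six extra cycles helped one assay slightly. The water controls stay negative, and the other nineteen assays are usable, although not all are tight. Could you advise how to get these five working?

The likeliest cause is inhibition or uneven DNA input from the crude extracts, which would explain both the drift towards the origin and the loose clusters in other assays. Some of the five may also amplify both peanut subgenomes, which pushes clusters together and usually needs a redesign.

1. Run one diagnostic plate. Test the five assays and one good assay on eight to twelve samples, using extract neat, diluted 1:5, 1:10 and 1:20, and purified DNA from the same plants at about 10 to 20 ng per well. Include both homozygotes, a heterozygote or 1:1 parental mix, and water.

2. If dilution or purification helps, fix the template. Adopt the best dilution and standardise on equal punches of young leaf. If only purified DNA works, add a cleanup or include about 1% PVP in the extraction to bind phenolics.

3. If signal is weak even with clean DNA, adjust the cycling. Add three cycles at a time of 94°C for 20 seconds and 57°C for 60 seconds, up to about twelve extra, while the water stays negative. A 68 to 62°C touchdown can help GC-rich targets, and two-step cycling at 57°C can help AT-rich ones.

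4. If signal is strong but clusters remain close, redesign. Typically, one homozygote sits near the heterozygote position because the other subgenome contributes signal, and more cycles will not fix that. The common primer should end on a base that distinguishes the A and B copies. Failing that, try the opposite strand or a tightly linked SNP.

5. If weak wells concentrate at the plate edges, check sealing and dispensing, since 5 µl reactions are sensitive to evaporation. Spin plates down and read below 40°C.

For any assay that still fails on purified DNA, please send us its ID, the cluster plots and the parental genotypes so we can assess a redesign. Meanwhile, leave samples near the origin uncalled, as weak heterozygotes can look homozygous.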